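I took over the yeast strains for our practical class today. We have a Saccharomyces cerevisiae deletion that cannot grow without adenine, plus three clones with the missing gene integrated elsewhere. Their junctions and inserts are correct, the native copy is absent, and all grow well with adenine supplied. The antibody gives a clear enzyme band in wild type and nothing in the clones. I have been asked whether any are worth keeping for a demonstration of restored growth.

The class needs growth, and I do not know how much enzyme that takes. If a small fraction of the normal amount is enough, discarding blank lanes would throw away working strains. Mycobacterium marinum esxB/esxA complements can grow roughly like wild type inside amoebae without visible EsxA. That evidence is limited and cannot set a threshold for yeast, so I need a direct test.

I will keep all three clones on the strength of their genotypes. I will wash the cells, start them at matched densities without adenine, and run wild type and the deletion beside them on three separate days. Using fold growth at a time fixed in advance, before wild type plateaus, I will calculate (clone − deletion)/(wild type − deletion). Values reproducibly near one will qualify a clone for the class, and I will record failures too.

A dilution series of wild-type lysate will show where the antibody loses the band. Until then, a blank lane could be hiding a useful amount of enzyme.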